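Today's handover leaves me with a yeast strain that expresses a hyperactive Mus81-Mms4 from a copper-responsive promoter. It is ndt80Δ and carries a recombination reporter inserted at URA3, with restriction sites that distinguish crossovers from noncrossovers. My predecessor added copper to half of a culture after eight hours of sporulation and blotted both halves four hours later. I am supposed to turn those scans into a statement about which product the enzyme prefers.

I cannot settle this from the scans. Whatever the promoter or reporter, arrested cells keep generating breaks. The enzyme probably consumes fresh intermediates headed for noncrossovers, so my copper-free control would overstate the background and exaggerate crossover bias. I will rebuild the strain for Rec104 anchor-away, let junctions accumulate, and then add rapamycin. Copper goes in once background products have stopped rising, probably an hour later, which I will verify with rapamycin alone. My ratio will be crossovers gained over noncrossovers gained after copper addition, within that same culture.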